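Dear student,

An antibiotic disk on a bacterial lawn can be used to find resistant minorities, which form colonies inside the cleared zone. With meropenem and certain drug-degrading bacteria, that zone can be empty at 20 hours and dotted at 40. The overnight reading misses the stragglers.

Physiologists face something similar with the channel blocker ZD7288. In thick, cool spinal slices it needs about ninety minutes, probably in part because it penetrates slowly, so exposures suited to thin, warm slices make sensitive neurons seem resistant. Both methods stop watching before a slow responder can answer. Now consider your plan.

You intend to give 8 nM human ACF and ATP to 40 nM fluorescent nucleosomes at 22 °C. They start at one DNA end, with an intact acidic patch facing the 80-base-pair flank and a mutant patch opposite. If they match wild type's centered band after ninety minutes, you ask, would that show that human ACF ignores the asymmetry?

Your stopping time suits the normal substrate, so anything the altered one does slowly will go unrecorded. The centered band could be your empty zone. With limiting fly ACF, such nucleosomes reach the center early but continue toward the far end overnight or over days, probably because equilibration is slow. Human ACF may be quicker, so this is only a suspicion, but you risk announcing a species difference that rests on an intermediate.

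Please sample through the first hour and again at 4, 17, 48 and 90 hours, keeping wild-type and no-ATP controls equally long. Run 100 nM enzyme beside it, sampled from 15 seconds, which should reveal the destination sooner. Believe in centering only if widely spaced late samples and the excess-enzyme reaction all show it.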